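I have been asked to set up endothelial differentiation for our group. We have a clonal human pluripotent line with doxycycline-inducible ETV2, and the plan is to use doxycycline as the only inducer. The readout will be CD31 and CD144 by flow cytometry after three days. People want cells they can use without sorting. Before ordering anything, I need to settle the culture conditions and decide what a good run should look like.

The double-positive fraction arises from how many cells convert and how many unconverted cells remain at harvest, and the medium strongly affects the outcome. My instinct is to borrow Advanced DMEM/F12 from mesoderm protocols, but that could leave only about a third of the cells positive. Staying in mTeSR would do better and still fall short. I need plain DMEM/F12. Insulin lowers purity, which rules out ITS and standard B-27, although it cannot be the whole explanation because both richer media contain it.

The culture will shrink, so I must start dense. I will plate 2 million single cells per Matrigel-coated well of a six-well plate in mTeSR with 10 µM Y-27632. Once I see near confluence the next day, I will rinse and give plain DMEM/F12 with 1 µg/mL doxycycline, renewed daily, without serum or growth factors.

At 72 hours, I am looking for over 95% double-positive cells and fewer cells than I plated. Clones may differ, so I will try 1, 2 and 3 million per well in three independent runs before fixing limits.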